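An acid-loving pectate lyase can turn a patch of leaf to mush within hours, yet barely yellow it in neutral buffer. Related enzymes prefer alkali, so comparing them all in one buffer misranks them. More generally, a shared condition favours the candidate whose needs it happens to meet.

**Exercise**

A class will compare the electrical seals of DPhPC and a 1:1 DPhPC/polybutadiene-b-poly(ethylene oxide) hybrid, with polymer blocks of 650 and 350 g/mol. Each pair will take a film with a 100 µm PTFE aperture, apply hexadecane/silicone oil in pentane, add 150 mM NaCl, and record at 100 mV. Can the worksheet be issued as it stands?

**Solution**

The worksheet imposes a single surface treatment on chemically different samples. A sample that is ill suited to such a treatment will underperform, whatever its own quality. Read the membranes as the enzymes and the residual oil as their buffer. The class would probably find more current through the hybrid and wrongly blame the polymer.

That direction comes from a qualitative report: the hybrid leaks with hexadecane/silicone oil but seals with hexadecane alone, whereas pure DPhPC works with both. The mechanism is unestablished.

Unlike the enzymes, these candidates need no separate recipes. Revise the worksheet so that everyone uses silicone-free equipment and a drop of 4% v/v hexadecane in pentane, dried for two minutes. Students should subtract the current at zero volts, divide by the applied voltage, and aim for less than 0.1 nS.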